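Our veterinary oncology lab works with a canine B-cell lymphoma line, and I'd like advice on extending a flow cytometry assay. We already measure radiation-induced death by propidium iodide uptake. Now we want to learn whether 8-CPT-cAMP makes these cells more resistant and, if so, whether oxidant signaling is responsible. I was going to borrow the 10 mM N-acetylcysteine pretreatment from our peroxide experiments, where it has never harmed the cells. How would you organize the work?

I would use ascorbate, and judge its safety with the agonist present. In human B-cell precursor leukemia, otherwise tolerated doses of N-acetylcysteine and 8-CPT-cAMP become strongly apoptotic when mixed. In an irradiated sample, this looks just like an antioxidant cancelling protection. Showing that oxidants fell would not clear it, since ascorbate lowers them without that lethality. Normal human blood B cells escape the interaction, so it is not universal, and your canine line needs its own test.

Begin with a radiation-free pilot of four groups: vehicle, 8-CPT-cAMP, ascorbate, and the two together. Should the last group die clearly more than either single treatment, find a different scavenger. You cannot correct for that toxicity afterward by subtracting it.

Next, prepare those four groups twice, leaving one set unexposed. Incubate 4 × 10⁵ cells/mL with 100 μM ascorbate for an hour, add the agonist at 100 μM, and wait 45 minutes before irradiating. These are starting conditions from human cells, where 10 Gy kills roughly a third of the REH line, so use your own dose-response data to aim for similar killing.

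At two hours after radiation, assay oxidants with CellROX Green. Cells given 25–50 μM hydrogen peroxide for 30 minutes, with or without ascorbate, serve as controls. Make sure ascorbate also suppresses the signal produced by your real treatment. At 24 hours, run your usual propidium iodide stain.

Open the unexposed combination file first. If those cells are healthy, divide each irradiated viability by its matching unexposed viability and subtract the ratio from 1. The amount by which the agonist lowers this number is its protection.

Protection that fades along with the oxidant signal supports dependence, pending confirmation with another compatible scavenger. Protection that remains despite a lower signal points elsewhere. If treated cells fare worse than those given only radiation, investigate a toxic interaction before drawing either conclusion.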